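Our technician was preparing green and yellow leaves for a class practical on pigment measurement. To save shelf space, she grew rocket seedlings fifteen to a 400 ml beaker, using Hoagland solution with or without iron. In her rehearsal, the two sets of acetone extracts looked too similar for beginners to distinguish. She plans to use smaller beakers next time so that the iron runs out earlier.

Smaller beakers are likely to reduce the contrast further. In Arabidopsis, iron-starved roots also absorb extra manganese and zinc, which apparently intensify yellowing. Less solution per seedling means less of these metals and greener leaves.

She should try one seedling per 400 ml beaker in both treatments, with manganese and zinc at normal Hoagland strength, and add beakers to get enough leaves. Rocket is a relative but may respond differently, so she should compare young-leaf chlorophyll at a few densities before growing the class batch.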